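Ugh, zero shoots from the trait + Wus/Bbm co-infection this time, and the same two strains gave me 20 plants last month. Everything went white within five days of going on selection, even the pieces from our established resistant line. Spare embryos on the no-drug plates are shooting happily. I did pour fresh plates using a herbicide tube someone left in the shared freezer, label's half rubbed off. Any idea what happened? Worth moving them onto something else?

That tube is almost certainly the culprit, since your resistant line bleached too and the no-drug embryos are fine. Most likely it's a different herbicide, especially with such rapid whitening. Otherwise, it's the right one at far too high a concentration.

Yes, move them today:

1. Put anything still firm, cream or green onto drug-free medium for 7 to 10 days, keeping your Agrobacterium antibiotic. Fully bleached pieces probably won't recover.
2. Remake selection plates from fresh, labelled stock at last month's dose.
3. Test resistant and wild-type tissue on them. Only the resistant line should keep growing. If both fail, check your dilution and base medium.
4. Return survivors to selection, along with the spare embryos if they were infected.

Set up another infection now with the same strains as insurance.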